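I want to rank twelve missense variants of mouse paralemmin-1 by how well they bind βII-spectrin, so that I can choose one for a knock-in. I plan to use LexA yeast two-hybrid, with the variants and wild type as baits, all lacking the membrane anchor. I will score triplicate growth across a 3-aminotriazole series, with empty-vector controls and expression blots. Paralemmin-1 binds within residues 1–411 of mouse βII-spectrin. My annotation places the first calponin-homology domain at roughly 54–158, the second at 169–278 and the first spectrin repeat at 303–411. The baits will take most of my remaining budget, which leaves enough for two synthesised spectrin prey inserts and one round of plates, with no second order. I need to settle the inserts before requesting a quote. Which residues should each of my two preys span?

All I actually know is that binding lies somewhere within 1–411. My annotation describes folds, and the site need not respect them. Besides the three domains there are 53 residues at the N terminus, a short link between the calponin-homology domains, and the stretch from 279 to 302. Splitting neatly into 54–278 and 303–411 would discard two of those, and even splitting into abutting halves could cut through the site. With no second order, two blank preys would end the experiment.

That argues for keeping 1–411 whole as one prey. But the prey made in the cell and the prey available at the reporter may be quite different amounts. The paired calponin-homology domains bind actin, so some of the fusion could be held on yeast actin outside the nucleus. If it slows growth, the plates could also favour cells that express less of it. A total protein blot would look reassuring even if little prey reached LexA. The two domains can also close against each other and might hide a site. If masking is possible, would removing the first domain be enough to relieve it? Here it is not, and that took experiments to show, on data that are still limited, since the domain map gives no sign of it. The first helix of the second domain, about residues 169 to 184, suppresses paralemmin-1 binding in two-hybrid. The full region gives essentially no signal, and a fragment with the second domain intact gives little. Starting sixteen residues into that domain gives strong growth, although the mechanism is not established.

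Two preys cut at domain boundaries could therefore leave me nothing to rank, and the full region is poor insurance after all. My main insert will span residues 185 to 411, which drops the actin-binding first domain and the inhibitory helix but keeps the junction with the repeat. The second will span 169 to 411, so that wild type against this matched pair shows whether the helix matters on my plates. I'll rank the variants on the shorter prey, by the highest 3-aminotriazole concentration at which each still grows.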